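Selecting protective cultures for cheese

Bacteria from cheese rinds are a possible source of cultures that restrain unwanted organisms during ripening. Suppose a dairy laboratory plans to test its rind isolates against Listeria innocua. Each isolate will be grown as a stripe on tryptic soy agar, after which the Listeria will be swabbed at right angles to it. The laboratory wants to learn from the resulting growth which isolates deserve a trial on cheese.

The pattern on such a plate develops as the stripe releases substances into the agar and draws nutrients from it. Indicator cells at different distances meet different conditions, and those beside the stripe report only on their own surroundings.

Inhibition need not be strongest there. A reference strain of Klebsiella pneumoniae on ISP7 agar grows close to some cave Streptomyces, yet grows poorly or not at all farther away. Measuring only the adjoining gap misses that activity. The pattern is established for that system, and with rind bacteria it should be neither presumed nor dismissed.

Accordingly, prepare a tryptic soy plate with an inactive isolate and swab it from the same standardized suspension as the tests. After incubation, compare the streaks at every distance. Note the near and far limits of each affected zone, and distinguish missing growth from reduced growth. Resolve an uncertain patch with replicates swabbed in opposite directions, since true inhibition keeps its position while the control stays even. Advance an isolate to the cheese trial if it inhibits any part of the Listeria streak, whether or not a gap adjoins the stripe.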